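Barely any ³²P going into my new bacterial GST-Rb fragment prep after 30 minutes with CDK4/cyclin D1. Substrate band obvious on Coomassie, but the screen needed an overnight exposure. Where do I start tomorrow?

Check the fragment boundaries first. CDK4/cyclin D1 relies on a docking helix near Rb residues 895 to 915, so fragments lacking it label poorly. If yours does, switch to residues 773 to 928.

Otherwise, run the new prep, a proven Rb substrate and a mixture, using 1 µg of each, 50 to 100 ng kinase, 10 mM MgCl₂, 50 µM ATP and 5 µCi label for 30 minutes at 30 °C.

1. If all are weak, try fresh kinase and check the isotope's age and cold ATP concentration.
2. If the new prep suppresses the good substrate, dialyze it into kinase buffer.
3. If only the new prep fails, check its size, since C-terminal clipping removes the docking helix but leaves GST. Re-express at 18 °C and purify quickly with protease inhibitors.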